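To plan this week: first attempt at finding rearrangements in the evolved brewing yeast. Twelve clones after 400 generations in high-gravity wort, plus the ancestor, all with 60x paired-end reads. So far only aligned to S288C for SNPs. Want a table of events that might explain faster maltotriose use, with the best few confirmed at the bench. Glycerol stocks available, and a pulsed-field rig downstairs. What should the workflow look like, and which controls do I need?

Start with copy number against the ancestor, since extra transporter copies or aneuploidy are your best bets.

- On Monday, streak the stocks and realign to S288C plus missing brewing genes such as MTT1, adding S. eubayanus for a lager strain. Plot normalised clone/ancestor depth in 1 kb bins, alongside allele frequencies. Keep multimapping reads when totalling MAL copies.
- On Tuesday, run Delly or Manta, genotype all 13 together and remove unchanged ancestral events. Tabulate clone, type, coordinates, copy change, genes and support. Prioritise recurrence across independent populations and changes at AGT1, MTT1 or MAL activators.
- From Wednesday, test the best three to five by junction PCR and Sanger sequencing, or qPCR for gains. Start triplicate cultures in 2% maltotriose.
- Make plugs for a weekend pulsed-field run: 1% agarose, 0.5x TBE, 14 °C, 6 V/cm and 60 to 120 second switching for 24 hours. A transporter probe on a blot will locate extra copies.

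Include the ancestor throughout, plus a clone lacking the event, water blanks, a positive control amplicon, two qPCR references on unchanged chromosomes, a chromosome ladder and glucose growth controls. Minimise passaging, because amplifications can be lost.

If a junction won't amplify, run long-range PCR across each of its two sites, since reads from sequence missing in S288C can pile up on a repeat at an intact site and mimic a breakpoint. If breakpoints disappear into Ty elements or subtelomeres, use long reads on the ancestor and best clones. If nothing tracks growth, revisit SNPs and loss of heterozygosity. Causation needs a later test, such as adding a transporter copy to the ancestor.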